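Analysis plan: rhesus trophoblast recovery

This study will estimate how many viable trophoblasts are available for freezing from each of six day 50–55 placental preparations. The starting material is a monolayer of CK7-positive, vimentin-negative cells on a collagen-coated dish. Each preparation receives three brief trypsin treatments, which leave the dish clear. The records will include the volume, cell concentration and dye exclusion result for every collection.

Pooling all three collections is the usual first choice, and we will follow it. Early harvests need separate treatment when mild trypsin is working through villous tissue, where they can be impure and most useful trophoblasts may emerge only in later rounds. Here the source is an already characterized monolayer that detaches completely, leaving no tissue to release more cells. We will multiply volume by concentration by viable fraction for each collection, sum these within each preparation, and report the mean and standard deviation across placentas.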